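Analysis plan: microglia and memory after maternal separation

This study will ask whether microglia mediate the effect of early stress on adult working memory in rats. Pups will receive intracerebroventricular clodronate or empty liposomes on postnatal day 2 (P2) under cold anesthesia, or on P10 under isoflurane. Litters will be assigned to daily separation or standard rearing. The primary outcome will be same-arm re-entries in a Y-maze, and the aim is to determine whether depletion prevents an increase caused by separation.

Rationale. Comparing clodronate with empty liposomes cannot isolate stress alone. Empty liposomes given on P2 decrease the percentage of amoeboid microglia in frontal cortex at 24 hours, whereas no shape change is detectable on P10. A contribution of vehicle or procedure to the behavioral deficit is plausible but unconfirmed.

Groups. The essential provision is that both rearing conditions will be crossed with no injection, saline, empty liposomes and clodronate. Sample size will be set for the interaction between rearing and treatment.

Tissue check. Additional pups will be sampled 24 hours after saline or empty liposomes at each age. A blinded scorer will calculate the percentage of unbranched microglia, because averaged branching indices fail to capture the change. The assay will be accepted if saline values are much higher after P2 than P10 injection. A difference from saline will indicate vehicle activity without establishing behavioral relevance.

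Primary analysis. Models will include rearing, treatment and their interaction at each age, with litter as a random effect. Females will form the primary population and males will be reported separately, since males do not show the deficit. The stress effect is mean re-entries in separated animals minus the mean in normally reared animals. We will contrast this effect between empty liposomes and saline, saline and no injection, and clodronate and empty liposomes, reporting confidence intervals.

Age analysis. P10 will not be treated as a replacement for P2, because P10 clodronate itself reduces spontaneous alternation in adult females. If the stress effect in saline animals differs by age, a follow-up will first match anesthesia, a remedy of uncertain benefit.

Decision rules. A clearly greater stress effect with empty liposomes than saline will trigger a change to liposome-free depletion. A similar deficit in both will mean that liposomes are not required, and the uninjected groups will then test the procedure. We will attribute the deficit to stress alone only if it is also present in uninjected animals.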